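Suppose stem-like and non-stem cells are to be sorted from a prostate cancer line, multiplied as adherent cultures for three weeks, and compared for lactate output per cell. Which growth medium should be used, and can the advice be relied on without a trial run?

First compare media on both attached fractions for 14 days, checking viability, markers and morphology against freshly sorted cells. Measured output averages over the cells present, so mixing blurs the contrast, and losing a fraction removes it. That logic needs no trial, but the medium does: labs' results differ, and the evidence comes from mammary HMLER cells. There, mammosphere medium leaves attached stem-like cultures mixed and non-stem cultures dead within two weeks, whereas complete medium with 10% serum maintains both for about a month. Start with complete medium, and keep it if it passes.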